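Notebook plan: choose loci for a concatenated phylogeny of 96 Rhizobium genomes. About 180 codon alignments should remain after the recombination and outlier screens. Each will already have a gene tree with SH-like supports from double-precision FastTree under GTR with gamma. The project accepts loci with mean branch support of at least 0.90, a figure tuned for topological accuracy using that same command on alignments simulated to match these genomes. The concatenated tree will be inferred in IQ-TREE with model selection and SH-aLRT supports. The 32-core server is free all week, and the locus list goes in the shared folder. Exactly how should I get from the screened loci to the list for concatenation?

A support threshold has meaning only alongside the method that produced the numbers. FastTree's SH-like values compare each branch with its local rearrangements, and they are not interchangeable with bootstrap percentages. Borrowing 0.90 from another method would be a concern, but yours was tuned with the same command on simulations matched to these genomes. The existing values are already on the right scale.

Now compare the costs. An unrooted tree with 96 tips has at most 93 internal branches, so 180 trees hold about 17,000 supports, which a script can average in seconds. Rebuilding every tree in IQ-TREE would probably take hours to a day on your server. That is affordable, but changing the search, models and support calculation would move loci across a threshold never calibrated for them. Free computer time does not make that a better filter.

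Very short branches deserve a thought, because closely related Rhizobium strains can have nearly identical sequences. The double-precision build addresses the numerical difficulty there, and weak resolution is what the filter is meant to detect. Identical sequences can leave nodes without a support label, but the same command would have treated the simulations alike. Strongly supported yet misleading histories from gene transfer are a separate matter, which your recombination and outlier screens address.

Nor must the final analysis use the same program as the selection. IQ-TREE receives the alignments and estimates its own models, tree and supports, so the FastTree values never enter its calculation.

For each screened locus, average the internal-branch SH-like supports in its existing FastTree tree, as in the calibration, and keep it if the unrounded mean is at least 0.90. Save the passing locus names and means in the shared folder, then concatenate those alignments for IQ-TREE. I am confident that no gene trees need rebuilding.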